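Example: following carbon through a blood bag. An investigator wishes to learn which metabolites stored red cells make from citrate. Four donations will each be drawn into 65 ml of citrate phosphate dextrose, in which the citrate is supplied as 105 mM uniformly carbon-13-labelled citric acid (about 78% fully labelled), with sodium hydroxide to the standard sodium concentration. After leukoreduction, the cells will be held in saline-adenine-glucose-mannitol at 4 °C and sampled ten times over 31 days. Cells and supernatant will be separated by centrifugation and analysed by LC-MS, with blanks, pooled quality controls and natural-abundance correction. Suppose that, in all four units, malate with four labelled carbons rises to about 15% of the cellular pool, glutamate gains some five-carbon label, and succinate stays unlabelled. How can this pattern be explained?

Let's begin with what the instrument sees, which is mass and retention time. Could we get these peaks without metabolism? Citrate fragmenting in the source would give signals at citrate's retention time, present from the start. A tracer impurity would appear in the first supernatant, and we would need separate malate and glutamate contaminants. Natural abundance gives virtually no four- or five-carbon label. None fits well.

Could residual leukocytes or platelets be responsible? Few survive filtration, and substantial mitochondrial cycling should label succinate too.

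What about our reformulated anticoagulant? Standard CPD already contains about 105 mM total citrate, so matching sodium recreates essentially the same composition and pH. Any small mismatch might alter rates, but would not create pathways.

So we can explain the pattern by cytosolic metabolism in the red cells. Citrate cleavage, most plausibly by ATP-citrate lyase, gives four-carbon-labelled oxaloacetate, which malate dehydrogenase reduces to malate. Separately, cytosolic aconitase and isocitrate dehydrogenase remove one carbon to give five-carbon-labelled α-ketoglutarate, which is transaminated to glutamate. Succinate stays unlabelled because mature red cells lack mitochondria and their α-ketoglutarate dehydrogenase step. Allowing for 78% fully labelled tracer, we estimate that roughly a fifth of the malate pool came from the added citrate.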